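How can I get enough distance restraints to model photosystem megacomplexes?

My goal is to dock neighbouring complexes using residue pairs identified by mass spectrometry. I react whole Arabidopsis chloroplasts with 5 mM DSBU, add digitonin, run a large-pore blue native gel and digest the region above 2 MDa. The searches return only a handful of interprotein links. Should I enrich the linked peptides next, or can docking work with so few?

Your restraints are probably in the discarded pellet, beyond the reach of enrichment. At 5 mM DSBU, digitonin releases almost nothing, and dodecyl maltoside recovers large assemblies poorly even after lighter cross-linking.

Start again with 1 mM DSBU, then solubilize for 20 minutes in 1% SDS at room temperature. Linked subunits will stay attached. Electrophorese the cleared extract with no Coomassie and with 0.1% SDS at the cathode. Count cross-links per slice to confirm the gain, as validation is sparse. Build models from those links, because gel masses are only apparent.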